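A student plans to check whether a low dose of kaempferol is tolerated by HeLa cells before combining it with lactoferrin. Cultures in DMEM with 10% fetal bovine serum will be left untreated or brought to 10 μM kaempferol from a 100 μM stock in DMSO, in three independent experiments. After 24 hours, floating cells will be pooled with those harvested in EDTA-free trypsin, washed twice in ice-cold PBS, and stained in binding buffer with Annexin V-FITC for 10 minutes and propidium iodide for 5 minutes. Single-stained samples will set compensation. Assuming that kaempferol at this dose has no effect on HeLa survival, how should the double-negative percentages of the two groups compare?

If this experiment ended with kaempferol wrongly labelled toxic, the untreated cells could still look healthy, the compensation could be clean and all three repeats could agree. None of those checks sees what enters the treated wells along with the compound, so the step to examine is the dilution.

Going from a 100 μM stock to 10 μM is only a tenfold dilution, which leaves the treated cultures in 10% DMSO by volume, about 1.4 M. Solvent would be a minor concern at 0.1%, and HeLa cells generally tolerate around 0.5% for a day. At a few percent, growth and survival begin to suffer. At 10% for 24 hours at 37 °C, osmotic stress and membrane disruption should cause extensive rounding, detachment and death. The serum will not prevent this, and the use of 10% DMSO in freezing medium is no reassurance, because that exposure is cold or brief.

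Harvesting could also damage membranes and create some Annexin V staining, but both groups receive the same handling, so this should add only a modest shared background. Pooling the floating cells is correct and means that much of the solvent damage will be captured, although cells that have disintegrated will be lost as debris.

Even if kaempferol is harmless, expect the treated group to have a much lower double-negative percentage. As a rough estimate, untreated cultures should be around 90% or higher, while treated cultures could well fall below half, with many cells positive for both stains. The student should make a 10 mM stock and dilute it 1:1,000, giving 10 μM kaempferol in 0.1% DMSO, and add a matched 0.1% DMSO control. With that change, the groups should be about equal if kaempferol has no effect.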